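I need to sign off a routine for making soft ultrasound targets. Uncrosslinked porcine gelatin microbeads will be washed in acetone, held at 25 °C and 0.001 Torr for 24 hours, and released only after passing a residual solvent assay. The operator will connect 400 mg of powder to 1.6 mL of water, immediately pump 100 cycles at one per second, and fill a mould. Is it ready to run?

Leftover acetone is what most people would query, and the release assay deals with it. I'm less comfortable that the powder is approved for being dry, while its job requires it to become wet within moments. A treatment that strips out one liquid thoroughly can leave a surface slow to accept the next, and a purity test won't reveal that.

The treatment here is high vacuum, which slows these beads' hydration and gelation even with no heating. They stick together when their hydrated surfaces are sheared, so a good share of those 100 seconds would probably accomplish little. The paste would enter the mould too soft, and we might start adding gelatin to a recipe that has enough already.

I'll amend the drying before signing. The beads should lie in a thin layer, with ventilation, for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Alongside the assay, I'll require stable mass and uptake of a 20 µL water droplet in about one second. Any powder that has been under vacuum must rest in its water for 60 minutes before the first stroke.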